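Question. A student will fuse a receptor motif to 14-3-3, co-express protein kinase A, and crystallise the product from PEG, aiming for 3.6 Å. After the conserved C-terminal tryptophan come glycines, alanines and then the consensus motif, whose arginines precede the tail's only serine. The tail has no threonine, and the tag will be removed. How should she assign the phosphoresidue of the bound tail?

Model answer. An enzyme acts on the whole construct, and the map will say little about side chains. That combination can mislead, because a catalyst may modify additional groups and produce something resembling the intended product. In such fusions, the kinase can apparently phosphorylate a linker serine lying just before the arginines, and 14-3-3 can hold that segment backwards in place of the motif.

This requires a second acceptor in the tail. Glycine and alanine have no hydroxyl group to phosphorylate, so this linker cannot supply one. The motif serine is the only candidate. She should calculate maps before adding peptide, place that phosphoserine in the usual pocket, build its neighbours in the direction seen in known complexes, and refine normally.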